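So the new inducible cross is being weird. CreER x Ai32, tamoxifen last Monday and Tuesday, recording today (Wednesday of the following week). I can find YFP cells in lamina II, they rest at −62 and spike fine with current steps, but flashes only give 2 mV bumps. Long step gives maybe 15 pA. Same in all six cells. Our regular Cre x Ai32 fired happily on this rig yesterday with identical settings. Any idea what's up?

My best bet is that the cells haven't made enough ChR2 yet. That can take about three weeks, and you're only eight or nine days past tamoxifen, whereas your regular Cre line has been accumulating it since Cre first turned on. YFP can be visible well before there's enough channel to fire a cell. Healthy spiking and yesterday's result make the cells and rig unlikely culprits.

1. Too little time is likeliest. Record littermates three to four weeks after the last dose, and try six weeks if the currents are still climbing, since the wait may differ between lines. Compare the peak current during the same 500 ms step at −70 mV. You'd hope for roughly 100 pA or more, although it may stay below your regular cross, so confirm that your flashes give spikes. Then keep that interval the same across groups. Extra tamoxifen mainly recruits more cells, since expression after recombination is driven by the reporter's own promoter.

2. You could be patching unlabelled neighbors. ChR2-YFP sits in membranes, so labelled processes can make a negative soma look positive. A true photocurrent starts within a millisecond of light onset, lasts through the step and survives synaptic blockers. Check the onset in today's traces first.

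3. Something in the light path could have changed overnight. Measure power under the objective and check the filters and field stop, which takes only a couple of minutes.

For today, try full power with 10 to 50 ms pulses, but 15 pA is unlikely to give dependable spikes, and I wouldn't use this animal to conclude that a connection is absent. Image a slice at settings you can reuse on the regular cross, since much dimmer individual cells would support low expression, and save the remaining mice for later.

If currents are still tiny at six weeks, confirm the genotypes and check whether your regular mice carry two Ai32 copies. Breeding to homozygosity or using a Cre-dependent ChR2 AAV, injected before tamoxifen, would be my fallback. Either would need its own check of the waiting time.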